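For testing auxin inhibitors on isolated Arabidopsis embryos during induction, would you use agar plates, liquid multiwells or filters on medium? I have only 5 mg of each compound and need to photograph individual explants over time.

I'd use solid medium in 24-well plates, with 0.5 to 1 mL and one embryo per well. Explants stay put for photography, and conditions remain close to standard agar induction. For a compound with a molecular weight of 200 to 300, 5 mg makes roughly 330 to 500 mL at 50 µM, enough for hundreds of wells.

Dissolve each compound in its vial, typically at 50 mM in DMSO if solubility allows, and freeze small aliquots. Mix into medium cooled to about 50 °C, keeping DMSO at 0.1% throughout, including controls. Start with 0, 2, 10 and 50 µM and twelve embryos each, then repeat the useful doses with about thirty in each of three runs. If you use yucasin, give those embryos and their controls one day on inhibitor-free induction medium first, since it can kill freshly dissected embryos. NPA and 1-NOA can be present from the start.

Filters are better for pulses or washouts, because you can move explants together with little damage, though they can dry out and obscure transmitted light. Liquid suits short treatments before RNA or reporter measurements, but embryos drift and may develop differently when submerged. If the well walls hinder placement or imaging, use 35 mm dishes with 3 mL of medium and numbered positions.

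Condensation is the main nuisance in photographs. Let the medium cool fully before closing, seal with micropore tape, and briefly rest something warm on the lid before imaging.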